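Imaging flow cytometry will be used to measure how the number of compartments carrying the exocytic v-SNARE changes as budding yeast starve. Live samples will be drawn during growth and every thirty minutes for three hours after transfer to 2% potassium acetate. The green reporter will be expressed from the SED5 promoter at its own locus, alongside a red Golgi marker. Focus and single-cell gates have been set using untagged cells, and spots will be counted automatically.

Spot counts will come from GFP-Snc2, which stays brightly punctate in acetate. Identically expressed Snc1, the conventional choice, becomes diffuse in almost every cell, so collecting more events would only reinforce a false absence. The trans-Golgi network will be defined by the transmembrane protein Drs2 fused to three mCherry copies, as peripherally bound markers may detach during starvation. Spot-positive fractions will be reported for each channel before colocalization. Since supporting evidence covers one strain background, we will first check both paralogs, and Snc2 overlap with Drs2, by confocal microscopy.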